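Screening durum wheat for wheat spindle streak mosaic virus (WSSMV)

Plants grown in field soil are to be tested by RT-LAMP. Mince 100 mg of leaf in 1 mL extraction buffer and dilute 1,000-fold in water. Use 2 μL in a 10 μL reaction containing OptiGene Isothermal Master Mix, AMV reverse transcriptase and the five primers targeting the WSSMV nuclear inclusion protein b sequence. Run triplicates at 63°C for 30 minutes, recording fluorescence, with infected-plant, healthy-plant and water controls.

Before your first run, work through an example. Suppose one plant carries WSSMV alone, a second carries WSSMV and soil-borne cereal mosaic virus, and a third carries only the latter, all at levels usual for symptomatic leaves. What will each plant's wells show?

RT-LAMP copies viral RNA into DNA and amplifies it only when the core primers recognise six regions in the correct order and spacing. The accumulating DNA produces a steep rise in fluorescence. The 1,000-fold dilution relieves inhibition by leaf sap while leaving ample template from a symptomatic plant.

Could soil-borne cereal mosaic virus also give a signal? It would need closely matching sequence across those regions. However, it is a furovirus, like soil-borne wheat mosaic virus, whereas WSSMV is a bymovirus from a different family. They share fields and a vector, but their polymerase sequences are far too different for cross-amplification to be a realistic expectation.

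The plant carrying WSSMV alone will give sigmoidal curves in all three wells within the 30 minutes. The doubly infected plant will also be positive in all three, at a similar time if its WSSMV load is similar. The third plant's wells will stay flat, as will the healthy-plant and water controls, while the infected-plant control amplifies. Score the plants as positive, positive and negative for WSSMV.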